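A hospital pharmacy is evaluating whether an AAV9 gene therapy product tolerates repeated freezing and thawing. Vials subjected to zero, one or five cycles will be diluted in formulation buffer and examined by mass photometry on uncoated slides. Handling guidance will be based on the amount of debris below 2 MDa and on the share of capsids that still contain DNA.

Debris will be reported only after sedimentation velocity confirms it. With rAAV8, capsid unbinding brings false low-mass counts that blanks miss, and heating suppresses them when VP1/VP2 are present. Whether thawed AAV9 behaves similarly needs checking. For each vial, analysts will keep negative masses, determine unbinding/(binding + unbinding) in mirrored capsid windows, and flag low-mass counts of both signs that vary with it. Uncycled vials will not be subtracted. Nuclease will test genome-sized peaks, and an internal standard will distinguish newly emptied capsids from selective loss of full ones.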